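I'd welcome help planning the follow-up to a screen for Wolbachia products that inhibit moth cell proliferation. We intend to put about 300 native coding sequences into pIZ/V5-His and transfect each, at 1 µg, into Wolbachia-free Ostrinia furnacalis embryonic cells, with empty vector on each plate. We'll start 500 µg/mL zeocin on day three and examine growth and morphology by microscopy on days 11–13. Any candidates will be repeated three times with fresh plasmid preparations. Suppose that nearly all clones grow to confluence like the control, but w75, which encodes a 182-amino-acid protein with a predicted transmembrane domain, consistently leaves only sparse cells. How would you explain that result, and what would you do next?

Sparse cells after selection could mean either that w75 inhibits growth or that its recipients never became zeocin-resistant. Empty vector cannot distinguish these. However, fresh preparations make poor DNA unlikely, and about 300 other inserts support resistance in the same backbone. An inherited defect in the resistance cassette remains possible, though uncommon, and whole-plasmid sequencing would settle it.

A more substantial concern is that strong expression of a foreign membrane protein can stress cells regardless of its natural function. The many harmless clones, probably including other membrane proteins, argue against a general effect, but cannot show that Wolbachia delivers this protein to its host at comparable levels.

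The likeliest explanation is that expressed W75 inhibits proliferation or kills these cells. Next, sequence the plasmid and compare it with an early-stop version, which should restore growth. Follow fluorescently marked transfectants without zeocin over the first several days, measuring division and death separately. Confirm expression, using V5 if the tag is in frame, and compare graded expression with a similarly expressed membrane protein. Finally, check whether W75 is produced and reaches host compartments in infected cells before calling it a natural effector.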